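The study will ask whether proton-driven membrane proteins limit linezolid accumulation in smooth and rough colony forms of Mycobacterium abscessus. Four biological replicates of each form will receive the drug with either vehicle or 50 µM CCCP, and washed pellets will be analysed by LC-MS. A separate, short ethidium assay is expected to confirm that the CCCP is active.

The CCCP comparison will not be used to exclude candidates, because this dose can raise ethidium yet leave linezolid unchanged in M. abscessus even when an MmpL protein limits it.

For each candidate, we will measure linezolid in undepleted, CRISPR interference knockdown and complemented cells. Accumulation will equal pellet signal / (initial medium signal × optical density), after internal-standard normalization. An increase reversed by complementation will indicate that the protein restricts accumulation, without demonstrating direct transport. Any null inhibitor comparison will be reported as "no detectable CCCP effect", and all proton-driven candidates will advance to knockdown.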